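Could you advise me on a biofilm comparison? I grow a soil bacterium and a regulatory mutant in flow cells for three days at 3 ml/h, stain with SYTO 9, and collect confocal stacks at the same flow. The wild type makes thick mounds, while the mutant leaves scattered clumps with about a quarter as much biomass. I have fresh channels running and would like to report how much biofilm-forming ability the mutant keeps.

Flush before you image the next set. Gentle growth flow leaves unattached cells behind, and SYTO 9 stains them alive or dead, so a severe defect can look partial. In spare wild-type channels, raise the flow until drifting cells disappear and biomass levels off without mounds tearing. Apply that rate and duration to every channel with warm complete medium, viewing the same fields before and afterwards. Return to growth flow and stain with SYTO 9 and propidium iodide. Count clumps as biofilm only if they stay put and appear viable.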